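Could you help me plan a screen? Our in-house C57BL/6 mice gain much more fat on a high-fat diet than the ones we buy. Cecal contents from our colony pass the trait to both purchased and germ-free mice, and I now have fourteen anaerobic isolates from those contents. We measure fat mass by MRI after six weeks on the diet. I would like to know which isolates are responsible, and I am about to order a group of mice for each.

Hold the order. Your best recipients are mice from your own colony whose extra fat gain has been abolished by an antibiotic. Cecal contents arrived with a whole community, so their success says little about how a lone isolate will fare. It may need partners that purchased and germ-free mice both lack. In your treated mice, those partners may survive or regrow.

1. Pilot antibiotics, starting with vancomycin at 0.25 g/L in drinking water for two weeks. You want the trait gone, the candidates depleted and part of the community spared. Sequence feces, because removing partners could hide a driver.

2. Confirm that fat gain stays suppressed after withdrawal, through the dosing period and all six weeks of diet.

3. For the screen, stop the drug and gavage one isolate per group daily for eight days. Each day, pellet 10 mL of a 48-hour anaerobic culture, resuspend it in 1 mL of saline, and give 200 µL per mouse. Then start the diet.

4. Give saline to untreated and antibiotic-treated mice from your colony. These define the full trait and the baseline. Add treated groups given an unrelated commensal, for specificity, and all fourteen isolates, to check that the collection can restore the trait.

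5. Calculate the fraction of fat gain restored as (isolate − baseline) / (untreated − baseline). Sequence feces to see whether the community also returns toward its untreated composition.

6. Only then try the hits in germ-free and purchased mice. Failure there suggests dependence on context and leaves the hit standing.

The evidence for this design comes from one trait and does not separate missing partners from poor engraftment, so check colonization as you go. If no drug gives lasting suppression, test pools and leave-one-out mixtures in purchased mice, and regard single-isolate negatives as inconclusive.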